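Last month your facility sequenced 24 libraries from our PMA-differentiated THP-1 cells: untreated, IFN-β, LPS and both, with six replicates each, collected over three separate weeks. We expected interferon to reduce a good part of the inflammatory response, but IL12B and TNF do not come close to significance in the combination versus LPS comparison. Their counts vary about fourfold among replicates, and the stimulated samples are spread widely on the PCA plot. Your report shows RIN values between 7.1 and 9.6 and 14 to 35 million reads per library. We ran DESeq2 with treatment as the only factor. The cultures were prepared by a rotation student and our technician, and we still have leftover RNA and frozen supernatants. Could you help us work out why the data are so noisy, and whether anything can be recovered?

My best bet is variation in PMA differentiation between weeks or operators, which your treatment-only model counts as noise. If each week included all four treatments, there is a good chance of recovering the comparison. I would work in this order:

1. Reconstruct the batches. List week, operator, passage, PMA conditions, LPS lot and the interval between IFN-β and LPS for each sample, then colour the PCA by these, RIN and depth. Your RINs and read counts are adequate and unlikely to be the main cause.

2. Refit DESeq2 with ~ week + treatment, adding operator if it is separable from week. Better still, if each replicate was one culture split four ways, use ~ culture + treatment. Plot the combination to LPS ratio within each set, since a consistent drop can hide under fourfold variation. No model can separate treatment from week if they coincide completely.

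3. Look for swaps and failed stimulations. IFIT1 and MX1 should rise with IFN-β, and CCL4 and TNFAIP3 with LPS. LPS also induces interferon genes, so judge interferon activity from the IFN-only samples. Exclude samples only on independent evidence of failure.

4. Measure TNF and IL-12p40 in the supernatants, which is the quickest bench check. If protein tracks the counts, the variation arose in culture and resequencing will not help. If it does not, run qPCR on the leftover RNA, and remake libraries only where that disagrees with the sequencing.

5. Consider whether the effect is small under these conditions. TNF mRNA peaks within about two hours and IL12B later, so one harvest can miss suppression, and THP-1 cells may respond differently from primary macrophages. The fold-change confidence intervals will show how large an effect you can exclude. Interferon timing may also matter. In mouse macrophages infected with M. tuberculosis, IFN-β lowers IL-12p40 and TNF when added at infection, but can raise them when added 8 to 12 hours earlier. That may not hold for THP-1 cells and LPS, but if your schedules differed, check whether the ratios split accordingly.

If you need to repeat it, have one person run all four treatments from each flask, with single lots of PMA and LPS and a fixed rest of 48 to 72 hours after PMA. Pilot 8 to 12 hours of interferon pretreatment against simultaneous addition by ELISA before sequencing, then keep the interval fixed.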